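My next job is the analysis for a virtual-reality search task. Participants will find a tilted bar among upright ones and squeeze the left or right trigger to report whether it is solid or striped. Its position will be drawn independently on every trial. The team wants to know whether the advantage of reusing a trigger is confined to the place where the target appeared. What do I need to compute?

Above all, I must look beyond the preceding trial. I'll calculate everyone's switch-minus-repeat benefit at changed positions, at lag one and pooled over lags 2 to 8, with group confidence intervals. In sparse colour pop-out, only the older lags reveal transfer. Position memories might blur, or a tendency to switch after a move might hide transfer at first. Our headset task could turn out similar.

If both intervals exclude a worthwhile benefit, I'll keep a position-specific model. Otherwise I'll compare distance-graded, complete and zero transfer by AIC, using the full history.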